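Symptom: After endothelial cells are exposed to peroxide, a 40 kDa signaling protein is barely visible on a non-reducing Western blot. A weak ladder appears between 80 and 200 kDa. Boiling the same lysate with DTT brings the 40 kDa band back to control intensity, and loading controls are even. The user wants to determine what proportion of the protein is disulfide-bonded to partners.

Explanation: The missing band has not necessarily moved into the ladder. Most of the protein may remain at 40 kDa, carrying a reversible modification that prevents antibody binding. Monomer loss and within-lane ratios would then both exaggerate complexes. Reduced lysate recovers in either case.

Remedy: Use a diagonal gel, which records size before restoring detection.

1. Incubate cells with 100 mM N-ethylmaleimide (NEM) for five minutes before lysis.
2. Mix ladder into treated and untreated lysates to mark the diagonal. Run each slowly in duplicate non-reducing lanes.
3. Blot one lane of each. Calculate monomer loss as L = 1 − (treated monomer/untreated monomer).
4. Cut out the remaining lanes and incubate them in 500 mM DTT at 65 °C for 15 minutes. Titrate DTT until the signal stops improving, because incomplete reduction leaves monomer hidden.
5. Place each strip across a second gel, overlay with reducing buffer, run, and blot.
6. Measure the 40 kDa spot on the diagonal, D, and sum the 40 kDa spots originating from larger species, C. Expose longer for faint spots if necessary, but compare only unsaturated signals on a common scale.
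7. Estimate the complex fraction as C/(C + D). Subtract it from L for a rough measure of hidden monomer, provided untreated protein was fully detectable monomer.

Controls: Reduced lysates should contain equal amounts of the target. A known disulfide dimer, such as peroxiredoxin 1, should fall below the diagonal. Compare reduced samples made with and without NEM, which can itself weaken antibody binding.

Limits: Poor gel entry by large complexes makes the result semiquantitative. The masking explanation rests on qualitative evidence from one protein, with the modification unidentified, so look for restored signal at D to test it for your target. If you cannot run the second dimension, report reversible loss of monomer immunoreactivity and the presence of larger species without proportions.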